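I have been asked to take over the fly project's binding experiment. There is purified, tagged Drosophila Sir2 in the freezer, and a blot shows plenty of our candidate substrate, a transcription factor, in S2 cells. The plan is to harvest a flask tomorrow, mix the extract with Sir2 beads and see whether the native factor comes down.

Before I harvest, I need to think about what state the factor will be in. Sir2 probably holds its acylated substrate better than the product, and the cells' own sirtuins have been making that product all along. Our antibody reports total protein, so I could have a heavy input lane and empty beads even with a real substrate. Putting inhibitor in the lysis buffer would only preserve whatever modification was left.

The useful step therefore comes a day earlier. I'll split the culture and give half 10 mM nicotinamide for 24 hours and half vehicle. Those conditions rest on thin evidence from mammalian cells, so I'll check viability and immunoprecipitate the factor to see whether its acylation rises, then adjust dose and time.

Each extract will go onto Sir2 beads and tag-only beads overnight at 4°C, with no NAD⁺ added. I'll judge recovery against that extract's own input. Better recovery after treatment would justify a direct deacylation assay, which I need before calling the factor a Sir2 substrate.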